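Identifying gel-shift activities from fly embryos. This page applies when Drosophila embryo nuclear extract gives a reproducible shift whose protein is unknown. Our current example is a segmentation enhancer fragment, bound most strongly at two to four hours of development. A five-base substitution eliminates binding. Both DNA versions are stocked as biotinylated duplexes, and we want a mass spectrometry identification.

A bead eluate's protein list arises from specific binding plus much incidental sticking. Even the real factor sticks somewhat to mutant beads, so a one-pass comparison can both obscure it and disqualify it. We therefore cross the beads.

1. Fractionate peak-stage extract so that nonspecific proteins don't block capture. Add titrated poly(dI-dC) at gel-shift salt.
2. Rotate equal halves with matched mutant or wild-type beads for an hour at 4 °C. This clears sticky proteins from each and depletes the factor from the wild-type half, which becomes the control.
3. Verify by gel shift that only the mutant-bead supernatant stays strongly active. Repeat both incubations if depletion is poor, and stop if both lose activity.
4. Incubate each supernatant with fresh beads of the opposite type, so that the factor is captured on one side only.
5. Wash alike, elute with increasing KCl, and submit the active fraction with its paired control.
6. Prioritize by spectra and distinct peptides, since contaminants remain.

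Experience with crossing is slight, so verify that translated candidates, individually or mixed, recreate the shift.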